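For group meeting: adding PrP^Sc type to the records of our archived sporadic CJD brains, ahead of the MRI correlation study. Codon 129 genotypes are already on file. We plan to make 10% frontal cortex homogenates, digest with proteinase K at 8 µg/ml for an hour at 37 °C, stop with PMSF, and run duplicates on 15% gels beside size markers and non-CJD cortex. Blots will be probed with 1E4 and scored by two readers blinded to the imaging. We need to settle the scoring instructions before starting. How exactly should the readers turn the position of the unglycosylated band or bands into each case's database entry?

The usual rule assigns an unglycosylated band near 21 kDa to type 1, one near 19 kDa to type 2, and a doublet to both. A 15% gel can resolve these, and blinding limits reader bias. Frontal sampling can miss a type present elsewhere, but the entry can be labelled by region. What matters more is whether the visible bands faithfully represent the tissue.

At digestion, 8 µg/ml is well below the customary 50 to 100 µg/ml for a 10% homogenate. Incompletely trimmed type 2 can leave larger fragments near the type 1 position. A blank non-CJD lane would show that normal PrP was destroyed, but not that the abnormal protein reached its final core.

Detection introduces a different bias. The 1E4 epitope lies around residues 97 to 108, right at the type 2 cleavage end, and the antibody favours that fragment over type 1, which begins near residue 82. A mostly type 1 brain with a little type 2 could therefore look mixed or purely type 2, while pure type 1 could be faint. Duplicates would reproduce both distortions, and codon 129 cannot settle them because each genotype occurs with either type.

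Misclassification is thus a substantial risk, although its frequency cannot be predicted, and the readers should not convert these blots directly into types. Digest at about 100 µg/ml near pH 8, and make the scoring blot with 3F4, which recognizes both cores, beside known type 1 and type 2 samples.

Readers should then enter frontal type 1 for a band aligned with the 21 kDa reference, type 2 for alignment with the 19 kDa reference, and type 1+2 for two distinct aligned bands in both duplicates. Absent, intermediate or discordant bands should be entered as unresolved.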